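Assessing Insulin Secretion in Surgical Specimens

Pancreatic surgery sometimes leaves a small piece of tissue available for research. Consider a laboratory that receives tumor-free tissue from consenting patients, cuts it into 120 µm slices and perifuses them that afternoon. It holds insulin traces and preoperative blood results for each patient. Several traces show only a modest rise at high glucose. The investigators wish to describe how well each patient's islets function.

Such traces are recorded from tissue that has just been through a vibratome, so they reflect both the patient and the preparation. Slicing suppresses glucose-stimulated secretion for a time, probably as a stress response, and ordinary preincubation and washout appear too brief to reverse it. A modest afternoon response may therefore be wrongly attributed to the patient. No correction factor exists. The remedy is to measure after roughly 24 hours of recovery with an ample oxygen supply.

Lay the slices on collagen- and fibronectin-coated dishes whose perfluorocarbon base admits oxygen from below, since the interior of a slice can become hypoxic in a submerged transwell. A 35 mm dish takes 1 mL of medium and a maximum of three slices. A suitable medium is BrainPhys containing 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Soybean trypsin inhibitor at 100 µg/mL, with aprotinin and chymostatin at 10 µg/mL each, limits autodigestion. Incubate at 30 °C under humidified atmospheric oxygen, renewing the medium every 8–12 hours.

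On the following day, agitate the slices for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C. Transfer three or four to each chamber and pass the same buffer at 100 µL/min for 90 minutes. Then collect one-minute fractions during 3 mM glucose, 16.7 mM glucose, low glucose and 30 mM KCl.

Express each fraction as a multiple of mean basal insulin and integrate the curve. Confirm steady basal release and definite responses to both stimuli, and report absolute secretion, because leakage depresses the index. A responsive slice need not show two phases.

This practice rests on slender evidence, and recovered slices are not known to match secretion in the patient. Its benefit in surgical material can be checked by testing consecutive slices from one specimen on both days.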